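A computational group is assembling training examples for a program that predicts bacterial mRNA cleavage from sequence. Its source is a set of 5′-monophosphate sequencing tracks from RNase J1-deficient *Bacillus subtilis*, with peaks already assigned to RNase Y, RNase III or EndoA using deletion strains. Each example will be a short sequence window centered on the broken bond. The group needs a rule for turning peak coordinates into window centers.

The rule follows from each fragment's history. Let c be the first nucleotide after cleavage and p the peak, with coordinates increasing along the RNA.

RNases Y and III create ligatable monophosphates, so normally **c = p**.

EndoA creates a hydroxyl, leaving c essentially invisible. The fragment enters the library after an unidentified cellular activity removes two nucleotides and exposes a monophosphate. For the first peak, then, **c = p − 2**. Further trimming can add peaks at c + 4 and beyond, all descended from one cut.

Centering on every peak would thus teach the program a displaced EndoA site and count some cuts repeatedly. Inspect each cluster, assign one provisional c, and center the window between c − 1 and c.

Validate these labels with end-enriched sequencing using cDNA circularization, which should detect c. Dephosphorylated RNA from a strain lacking the four known 3′ exonucleases should show upstream fragments ending at c − 1. Repeat those checks before adding data from wild-type cells or another species, where the offset may differ.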